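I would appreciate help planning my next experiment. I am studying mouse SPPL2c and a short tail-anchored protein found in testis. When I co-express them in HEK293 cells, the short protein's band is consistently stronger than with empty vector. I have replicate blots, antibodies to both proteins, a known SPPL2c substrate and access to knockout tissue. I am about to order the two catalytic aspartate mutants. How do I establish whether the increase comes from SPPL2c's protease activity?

Order a PAL-motif mutant as well. The catalytic aspartates can help bind and protect a partner that is never cut, so losing the increase with both mutants would show only that those residues matter. Altering the PAL motif in transmembrane segment nine can stop cleavage while sparing them.

1. Co-express your target with vector, wild type, each aspartate mutant and the PAL mutant. Include a cleavage-competent substitution near an aspartate to control for local disturbance.

2. Assay every construct on your known substrate. The PAL mutant must show no detectable cleavage, with normal expression and localization. Try other substitutions if it fails.

3. Normalize target levels and calculate R = (mutant − vector)/(wild type − vector). Give confidence intervals from independent transfections, because a nonsignificant difference from wild type does not demonstrate an equal effect.

4. Immunoprecipitate the target and divide the SPPL2c signal by the target recovered. Use signal peptide peptidase, a relative also in the ER, to test specificity.

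5. Read the inactive mutants as a set. If any has R near one, the increase does not require proteolysis. If the PAL mutant keeps it while the aspartate mutants lose both increase and binding, favor protection at the active site. If all lose the increase but still bind, favor proteolysis. If all lose binding too, leave the question open.

6. Probe active-site occupancy by asking whether your target blocks substrate cleavage by SPPL2c but not by its relative.

7. Measure target mRNA and, ideally, protein turnover before calling the effect stabilization.

8. Compare endogenous target protein and mRNA in wild-type and knockout testis. Any inhibition seen in step 6 may be confined to overexpression, so examine substrates after removing the target before claiming a physiological role.

The precedent is a single partner, with active-site binding inferred without a structure. A PAL substitution could disrupt your interaction, which makes step 4 essential.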